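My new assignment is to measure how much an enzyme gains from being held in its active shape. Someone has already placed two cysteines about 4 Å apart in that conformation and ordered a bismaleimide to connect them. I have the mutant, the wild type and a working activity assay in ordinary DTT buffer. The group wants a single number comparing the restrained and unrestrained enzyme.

Leaving out the crosslinker won't guarantee unrestrained enzyme. I should expect those neighboring cysteines to have locked it through a disulfide, possibly even in 10 mM DTT, which would shrink my number. I'll titrate fresh DTT from 0 to 150 mM on untreated mutant, wild type and the DTT-resistant crosslinked sample together. Where untreated activity, divided by crosslinked activity, first settles at a low plateau, I'll take my baseline, keeping that DTT in both assays. Limited evidence suggests I could need over 50 mM, so I must find my own threshold.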